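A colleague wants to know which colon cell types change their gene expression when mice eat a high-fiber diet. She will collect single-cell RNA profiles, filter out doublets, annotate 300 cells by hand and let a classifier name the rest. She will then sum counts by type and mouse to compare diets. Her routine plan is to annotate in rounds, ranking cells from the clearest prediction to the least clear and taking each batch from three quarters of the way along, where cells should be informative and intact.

The diet comparison depends on the classifier, because every misassigned cell adds its counts to the wrong type. The part of this plan to change is where the batches come from. With a few hundred labels on doublet-filtered data, picking at the 75th percentile of uncertainty consistently gives a worse classifier than picking at random. She should take her batches from the very top of the ranking.

1. Keep doublet removal as a separate first step.
2. Log-transform the normalized expression, center and scale it, and compute the first 20 principal components.
3. Cycle through the expected colon cell types, each time taking the unchosen cell with the highest mean expression of that type's known markers. Stop at 20 cells and label them.
4. Train a random forest on the components of the labeled cells.
5. For each unlabeled cell, calculate the entropy H = −Σ p log p over its predicted class probabilities.
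6. Label the ten cells with the highest entropy. Pass over a cell if independent evidence confirms that it is a doublet or debris.
7. Retrain and repeat steps 5 and 6 until 300 cells are labeled, then fit the final forest and classify the remainder.

This procedure reliably outperforms random selection, although some of the advantage may come from the marker-chosen start, so she should keep both parts. It also assumes dependable labels, which makes a second reader worthwhile for ambiguous cells.

To measure accuracy before comparing diets, she should label a separate random sample and keep it out of training. The training cells were deliberately selected and do not represent the tissue. The plan can go ahead once each batch consists of the ten most uncertain cells.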